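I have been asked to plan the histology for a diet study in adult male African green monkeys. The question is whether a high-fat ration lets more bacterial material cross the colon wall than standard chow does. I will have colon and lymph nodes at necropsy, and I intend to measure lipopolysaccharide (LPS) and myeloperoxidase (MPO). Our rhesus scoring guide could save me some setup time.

What would that guide make of my chow animals? It might call them diseased. Uninfected males from at least one captive green monkey population match some chronically SIV-infected rhesus on both colonic stains, while having mostly unbroken epithelium and almost nothing in their axillary nodes. Heavy staining alone would tell me little about fat.

So my reference has to be uninfected, chow-fed males from our colony. I will average percent positive area across 9–12 random lamina propria fields per animal at 200× and look for a departure from their values.

That would miss a leak present in both groups, and I also need evidence on structure and spread. I will trace the percentage of epithelial length lacking claudin-3 in 3–4 stitched composites at 100×, and stain colon and axillary node for LPS-core and E. coli. I will weigh the three findings together, so a clean node will not cancel clear breaks.

I am leaving the rhesus cutoffs out and adding claudin-3 and E. coli antibodies to the order.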